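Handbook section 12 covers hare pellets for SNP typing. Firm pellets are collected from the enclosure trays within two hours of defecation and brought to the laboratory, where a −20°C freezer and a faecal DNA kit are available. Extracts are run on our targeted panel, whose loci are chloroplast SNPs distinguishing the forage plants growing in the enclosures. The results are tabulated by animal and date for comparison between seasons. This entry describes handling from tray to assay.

Freeze these pellets whole and extract from homogenised material in the usual way.

Dry freezing is a concern when a panel targets the animal's own genome. Host cells form a thin outer coating, and shaving it from a frozen pellet can leave most loci uncalled. For that purpose, one would test shaking fresh pellets in lysis buffer and freezing the wash. This panel reads chloroplast DNA, which lies in plant fragments throughout the pellet. There is no coating to recover, and keeping only a wash would discard most of the target.

1. Collect several pellets per animal with clean forceps, because one pellet may represent only part of its recent feeding.
2. Pick off adhering leaves, seeds and bedding. Uneaten plants would otherwise be recorded as food.
3. Place the pellets in a dry tube labelled with animal and date, and clean the tray so that material does not carry over to the next collection.
4. Keep the tube cold and freeze it at −20°C promptly. This slows microbial growth and DNA decay. Avoid repeated thawing.
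5. Homogenise each sample's pellets together, interiors included, since plant fragments are unevenly distributed.
6. Weigh out the amount specified by the kit. Overloading soaks up buffer and carries more inhibitors forward.
7. Follow the standard extraction, including bead beating to open plant cells and inhibitor removal to protect amplification. Process a blank with every batch to reveal contamination.
8. Run the panel with a no-template control and DNA from known forage plants, which confirms that each plant can be recognised.
9. Repeat a subset from separate portions of homogenate to check that detections agree. If a sample fails entirely, test a dilution for inhibition before extracting again.
10. Report the plants detected for each animal and date. Do not equate signal strength with the amount eaten, because chloroplast content and digestibility vary. Keep spare homogenate frozen for repeats.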